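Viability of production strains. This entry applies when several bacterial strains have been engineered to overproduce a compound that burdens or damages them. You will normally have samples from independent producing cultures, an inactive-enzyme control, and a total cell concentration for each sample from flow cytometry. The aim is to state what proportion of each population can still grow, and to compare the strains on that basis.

1. Spread several dilutions on nonselective agar and keep them all, because sparse plates may fill in. Hold blanks equally long to expose contamination.
2. Mark colonies after overnight growth at 37°C, but do not rank yet. Related strains recover from product stress at different speeds, and an apparent loser may be far more viable.
3. Store the plates at room temperature, guarded against drying, and recount daily for five days or more. Stressed cells can take that long to appear.
4. **Finish only when every strain has added no colonies on two consecutive days.** A common early cutoff mixes up recovery speed and survival. The five-day estimate has little evidence behind it, so confirm the endpoint for each construct and culture age.
5. Calculate CFU/mL = final colonies / (mL plated × dilution fraction), using plates with 30–300 colonies to limit noise and crowding.
6. Divide by total cells/mL for the culturable fraction, expecting nearly one in the control. List time to plateau separately, because delay does not predict survival.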